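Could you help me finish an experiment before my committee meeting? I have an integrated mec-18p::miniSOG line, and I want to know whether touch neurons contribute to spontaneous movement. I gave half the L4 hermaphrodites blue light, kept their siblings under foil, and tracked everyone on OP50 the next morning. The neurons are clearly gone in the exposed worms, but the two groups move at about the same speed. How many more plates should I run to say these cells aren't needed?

Spend your next plates on worms without the transgene. Expressing miniSOG in touch neurons can impair crawling even under foil, so your groups may agree because both are slow. Neither replication nor verified killing would expose that. Labs have had mixed results here, so test your own line.

1. Prepare carriers and background-matched noncarriers, each exposed and unexposed. Add a mec-4 loss-of-function mutant to establish that you can detect slowing.
2. Keep using hermaphrodites on food. Protect them from vibration, stray light, and temperature shifts, allow 30 minutes to settle, and film for 15.
3. First calculate dark carrier speed minus dark noncarrier speed, with a confidence interval accounting for plate and day. A good touch response cannot replace this measurement.
4. Then calculate exposed minus unexposed speed in carriers, and subtract the same difference in noncarriers.

If the foil-covered carriers are slow, your null is inconclusive. The insertion or background could be responsible, so try independent or weaker lines, and confirm with acute ACR1 silencing. If both carrier groups match noncarriers while the mutant lags, you have an informative null for your committee.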